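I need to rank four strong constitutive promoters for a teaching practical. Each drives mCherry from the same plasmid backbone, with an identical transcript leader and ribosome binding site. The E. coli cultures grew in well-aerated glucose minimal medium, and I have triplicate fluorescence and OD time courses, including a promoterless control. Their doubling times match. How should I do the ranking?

Rank them by ordinary background-corrected fluorescence/OD. Find the interval where ln(OD) rises linearly, subtract the promoterless ratio, and average the remaining signal for each culture. Then compare promoter means, showing the spread among replicates. Equal doubling times mean that dilution affects all four equally.

Had you used EcFbFP or PpFbFP, high expression in this medium could have dragged the signal down through degradation and perhaps insufficient flavin. However, mCherry forms its own chromophore, and your cultures have the oxygen it requires. There is no reason here to rebuild the constructs.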